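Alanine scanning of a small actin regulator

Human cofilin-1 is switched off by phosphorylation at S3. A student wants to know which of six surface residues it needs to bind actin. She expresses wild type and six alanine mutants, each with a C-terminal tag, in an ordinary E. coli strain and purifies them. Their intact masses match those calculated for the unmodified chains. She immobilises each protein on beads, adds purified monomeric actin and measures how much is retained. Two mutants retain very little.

When mutants are expressed in cells that regulate them, a substitution can weaken binding by increasing phosphorylation at a distant inhibitory site. Each candidate then needs testing with that site both intact and unphosphorylatable. Here, however, the masses show that the cofilin is unphosphorylated, and the purified mixture contains no kinase to change that. Adding S3A versions would serve no purpose, so the student should compare her six mutants directly with wild type.

1. Load equal amounts of each cofilin onto beads, and include empty beads to measure background retention of actin.
2. Add the same concentration of actin to every sample, under conditions that keep it monomeric. Choose a concentration that does not saturate wild type, since saturation can conceal a modest loss of affinity.
3. Keep buffer, pH, incubation time and washing identical. Complexes dissociate during washes, so uneven handling can resemble a binding defect.
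4. Elute and quantify both proteins within the linear range of the stain. Subtract background actin, divide by recovered cofilin, and express each ratio as a fraction of the wild-type ratio.
5. Repeat with independent protein preparations, and titrate actin against the two weak mutants to see how severe their defects are.
6. Check that those two are folded, for example by circular dichroism and thermal unfolding, and use size-exclusion chromatography to look for aggregation.

A well-folded mutant that reproducibly retains less actin identifies a residue that contributes to binding. That result is consistent with a direct contact, although structural evidence would be needed to show that the residue touches actin. A mutant that unfolds or aggregates says little about the interface. One that binds normally shows that its side chain is dispensable under these conditions, while leaving open the role of the surrounding surface.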